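Subtract a gene's change from its exon's change, an array analyst would think, and what remains must be splicing. On a log scale, that is a division. But if the algorithm summarising genes exaggerates their changes, perfectly ordinary exons look skipped in rising genes and included in falling ones.

A physiologist makes a similar bet when expressing urinary metabolites relative to total dissolved material. Some signals don't dilute with the urine. Let the volunteers drink freely, and those signals appear to shoot up. In both fields, the apparent discovery comes from the reference.

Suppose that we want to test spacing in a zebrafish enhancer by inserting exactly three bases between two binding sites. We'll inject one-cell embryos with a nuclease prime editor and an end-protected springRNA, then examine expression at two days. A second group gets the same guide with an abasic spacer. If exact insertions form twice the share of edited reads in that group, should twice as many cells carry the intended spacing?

Once again, we are comparing groups through a benchmark that may differ between them, and a lower benchmark makes the same amount look larger. Exact reads stand where the exon and the metabolite stood. Edited reads stand where the gene and the dissolved material stood, and they dwindle because the spacer blocks copying into the scaffold. We would overestimate the correctly edited cells, and might take unchanged expression to mean that spacing doesn't matter.

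You should predict roughly equal numbers of those cells. That is an empirical point about embryos, resting on few loci: the spacer doesn't detectably turn scaffold alleles into exact ones as it does in human cell culture. To get severalfold more, switch to a pegRNA with a homology arm of about 13 nucleotides and a primer-binding site of 10 to 13. Incubate at 32°C, and before interpreting expression, sequence about ten individual embryos and divide exact reads by all reads.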